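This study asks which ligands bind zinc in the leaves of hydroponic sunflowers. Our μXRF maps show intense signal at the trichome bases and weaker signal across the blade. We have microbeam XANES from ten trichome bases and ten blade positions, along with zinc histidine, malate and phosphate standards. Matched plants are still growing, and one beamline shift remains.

The remaining shift will go first to broad-beam XANES of intact leaves, and our primary comparison will be trichome bases against that bulk spectrum. Comparing bases with blade positions is insufficient, since positions bright enough to measure may themselves carry extra zinc. The two could agree while a different ligand dominates the leaf.

All spectra will share an energy calibration and fitting standards. Statements about the entire leaf will come from the bulk fit.

Next, we will place the twenty points on the map's intensity histogram, allowing for thickness, and class them as high, moderate or low by their counts. We will calculate w as the background-subtracted counts of all pixels in the sampled intensity range, divided by the total for a representative map. For a species with fraction f in that range, f_bulk = w × f + (1 − w) × f_rest gives its fraction in the remainder, f_rest.

If the bulk measurement fails, we will report local results and their loading, noting that the whole-leaf fraction is undetermined between w × f and w × f + 1 − w.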